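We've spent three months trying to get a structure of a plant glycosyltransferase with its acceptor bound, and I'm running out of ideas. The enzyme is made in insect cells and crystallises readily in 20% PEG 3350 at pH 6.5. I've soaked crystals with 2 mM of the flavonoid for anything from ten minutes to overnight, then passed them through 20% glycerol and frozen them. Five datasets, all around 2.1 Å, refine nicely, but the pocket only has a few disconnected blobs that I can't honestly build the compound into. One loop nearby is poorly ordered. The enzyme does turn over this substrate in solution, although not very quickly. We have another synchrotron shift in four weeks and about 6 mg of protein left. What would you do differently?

My best bet is that the flavonoid barely dissolves, then washes out in your ligand-free cryoprotectant. It may also need the donor site filled to order that loop.

1. Soak existing crystals with 5 mM UDP plus flavonoid, as concentrated as stays dissolved in 5 to 10% DMSO. Keep both in the cryoprotectant, and try PEG 400 instead of glycerol, which can occupy the pocket.
2. Set up co-crystallisation this week with about 3 mg, in case packing blocks loop closure. Add both ligands to dilute protein, concentrate, spin, and microseed into your condition and one broad screen.
3. Avoid the intact donor, which allows turnover. A 2-fluoro donor analogue or a more soluble acceptor is a good fallback.

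Collect a UDP-only dataset too, for comparing pocket density.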